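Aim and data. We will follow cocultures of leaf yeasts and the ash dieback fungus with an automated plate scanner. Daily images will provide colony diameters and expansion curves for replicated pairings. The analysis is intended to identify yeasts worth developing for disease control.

Ranking by colony expansion is customary, but moderate inhibition does not predict this pathogen's regrowth. After imaging, we will therefore move equal mycelial plugs from all plates to fresh agar and report two-week growth as a percentage of untreated controls. Zeros will require viability staining of pathogen hyphae before being called kills. We will include two strains, because loss of regrowth can be strain-specific, and a non-antagonistic isolate, because inactive neighbors also restrict growth. Both confirmed killers and reversible inhibitors exceeding that baseline will advance.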